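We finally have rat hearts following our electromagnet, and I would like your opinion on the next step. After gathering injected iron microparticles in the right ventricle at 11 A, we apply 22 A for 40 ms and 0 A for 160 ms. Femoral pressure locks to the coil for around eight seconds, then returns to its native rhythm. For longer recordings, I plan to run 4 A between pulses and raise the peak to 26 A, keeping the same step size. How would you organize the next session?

Keep the waveform you already have. Running 4 A between pulses will probably save the iron and lose nearly all your paced beats. An equal current step does not give an equal stimulus, because the particles seem to need a field-free pause to loosen before they can hit the wall again. Trimming that pause is similarly damaging, and eight seconds is within the normal range for rats.

I would organize the session this way.

1. Collect at a steady 11 A throughout injection and for 30–60 seconds more.
2. Pace with your existing square pulses, checking on an oscilloscope that current reaches zero in every gap.
3. Take your essential pressure measurements immediately, accepting that capture will fade.
4. Test whether washout explains the fading by freezing some hearts before pacing and others afterward, with a magnet in place, and comparing unwashed cryosections.

Little is known about much smaller holding currents. If you explore one and get no capture, drop it to zero without injecting again. Returning beats would identify the holding current as the cause.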